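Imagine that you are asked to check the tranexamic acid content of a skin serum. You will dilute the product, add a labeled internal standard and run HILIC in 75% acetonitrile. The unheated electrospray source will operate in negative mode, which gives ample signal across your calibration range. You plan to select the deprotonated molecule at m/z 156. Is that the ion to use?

Yes, use [M−H]⁻ as planned. You would have more to do in positive mode. There, with this source and eluent, the drug appears mostly as an acetonitrile adduct, particularly at faster flow, so [M+H]⁺ misses most of the signal. You would scan through the column for an ion 41 units higher and, if it was large, compare both precursors in low-level spiked matrix with your labeled standard.

But look at our polarity. That adduct is absent in negative mode, and although the signal is weaker, we have plenty. Select 156 and calibrate as usual.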